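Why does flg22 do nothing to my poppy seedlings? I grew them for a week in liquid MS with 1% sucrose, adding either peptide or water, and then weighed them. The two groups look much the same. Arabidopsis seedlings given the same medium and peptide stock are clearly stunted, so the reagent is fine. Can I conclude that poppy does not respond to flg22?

**Best answer:** Not yet. In poppy, 1% sucrose can mask growth inhibition. Arabidopsis responds despite the sugar, so your control verifies the peptide without showing that the medium suits poppy.

Run a pilot with four groups: water and 5 µM flg22, each at 0% and 1% sucrose. Keep MS strength identical and refresh none of the wells. After five to seven days, weigh at least eight seedlings per group, then repeat independently. For each medium and experiment, calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight).

Without sucrose, expect responsive poppies to end up about a quarter lighter, a milder effect than in Arabidopsis. If inhibition appears only there and the controls are healthy, adopt sucrose-free treatment medium and call your first result medium-dependent. Evidence that sugar alone is responsible is limited, which is why the matched pilot matters.

If there is still no effect, check for a reactive oxygen burst with luminol on leaf discs before calling the plants insensitive.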